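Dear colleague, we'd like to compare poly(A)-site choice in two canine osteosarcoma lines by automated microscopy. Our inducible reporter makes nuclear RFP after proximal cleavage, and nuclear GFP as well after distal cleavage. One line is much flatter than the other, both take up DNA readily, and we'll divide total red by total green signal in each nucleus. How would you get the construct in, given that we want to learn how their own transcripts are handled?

Cell shape is what most imagers would query, but a ratio of two colours from the same nucleus largely cancels differences in geometry.

I'd give more thought to using one foreign template as a proxy for two different genomes. Left free in the nucleus, such a template can report less of a difference than the resident genes show. The reason hasn't been worked out, so I can't say which cells will be affected.

Easy uptake will tempt you to transfect and image that week. I suspect, without evidence from dog cells, that this could pull your two red-to-green ratios together, and you'd lose the very distinction you're seeking.

The specific finding, from limited work, is that transient poly(A) reporters can conceal differences between lines while reacting normally to stronger sites and cleavage inhibitors. Integration can restore the difference seen in endogenous genes. I would therefore deliver yours by piggyBac, alongside a version lacking the proximal site. Make three independent polyclonal pools for each construct and line, and select for about two weeks. Free plasmid has cleared when unselected cells given no transposase fail to fluoresce on induction. Induce everything together, image at about 48 hours, and subtract each line's control from its median log2(RFP/GFP). Finally, measure endogenous isoforms, including intronic ones, to see whether the higher-scoring line really favours proximal sites.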